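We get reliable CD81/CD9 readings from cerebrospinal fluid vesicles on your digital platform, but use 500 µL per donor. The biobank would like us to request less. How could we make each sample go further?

I'd first try diluting a smaller volume and assaying it directly, since digital assays can often detect CD81/CD9 in CSF without vesicle isolation. Using pooled CSF, test 100, 50, 25 and 12.5 µL per well, made up to your usual volume with sample diluent.

Choose the smallest input that stays comfortably above the quantification limit, with dilution-corrected results within 20% of each other. Confirm it against your current method in a few donors, including low readers, checking that about 20 minutes of cooled, detergent-free sonication removes the signal. If 25 µL works, requesting 125 to 150 µL covers duplicates, dead volume and a repeat.

If signal is limiting, titrate Tween-20 from 0 to 15%. It may double or triple readings, probably by creating more fragments carrying both markers. Verify this for CD81/CD9 in your pool, treating calibrators and blanks identically.

If you need isolation, try a small SEC column taking 100 to 150 µL. Either way, ask for single-use aliquots in low-binding tubes, because adsorption losses matter in CSF.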